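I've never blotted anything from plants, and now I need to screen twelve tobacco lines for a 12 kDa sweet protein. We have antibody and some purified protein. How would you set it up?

I'd run a western on crude leaf extracts, with the gel and transfer chosen for a small protein.

- Freeze 100 mg of young leaf per line, matched for age, and grind cold. Add 300 µL of 50 mM Tris pH 7.5, 150 mM NaCl, 1 mM EDTA, 0.1% Triton, 5 mM DTT, protease inhibitors and 2% PVPP to bind phenolics.
- Spin for 10 minutes at full speed, measure protein by Bradford, and heat in reducing sample buffer.
- Load 20 to 30 µg on a 15-well, 16% Tricine gel. That fits twelve lines, a ladder, wild type, and wild type spiked with 20 ng of purified protein before adding sample buffer.
- Transfer to 0.2 µm PVDF in 20% methanol, starting at 100 V for 30 to 45 minutes, chilled. Check loading by Ponceau staining of Rubisco near 55 kDa.
- Block in 5% milk, probe overnight at 4°C (try 1:1,000), then use an HRP secondary and ECL.

Compare candidates with the spiked lane, since extract may shift migration. Look for a matching band that is absent from unspiked wild type. If your purified protein is tagged, it may run higher even in extract.

If the spike is invisible, dot blot the pure protein to test detection, and check for transfer through the membrane with a second sheet. If only the spike appears, try TCA/acetone extraction and load more.

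Rerun positives beside 1 to 50 ng standards to rank them. An ELISA becomes worthwhile for many more plants.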